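When a bacterium is sequenced together with its host cells, reads that fail to align to the host are not necessarily bacterial. In native nanopore data from Shigella flexneri in cultured human cells, assembling all the non-host reads turns human repeats into false plasmids and tangles the chromosome with the largest plasmid, with which it shares many similar sequences. Assembling only those carrying Dam 6-methyladenine (6mA) gives a chromosome and plasmids consistent with the known genome. Dam is a DNA methyltransferase that Escherichia coli and its close relatives have and mammals lack, so its mark supplies the positive evidence of bacterial origin that host subtraction cannot.

1. Basecall native, unamplified DNA with a 6mA model suited to your flow cell, and keep the modification tags.
2. Remove reads that align to the host, but treat the remainder only as candidates. Do not take their number as a measure of bacterial depth or shrink the pool by random subsampling, which enriches nothing.
3. Keep candidates with 6mA at a Dam recognition site in their own sequence. Requiring at least one methylated site per read works, even when it discards roughly nine-tenths of the pool. Use Dam rather than Dcm cytosine methylation, because in this system Dam calls hold up without a bacterial reference, whereas Dcm calls do not usefully separate unaligned reads.
4. Assemble the selected reads. The fix is partial, as the chromosome can remain in a few pieces of uncertain orientation. Removing leftover host reads is a possible reason that the tangle clears. However, selection may instead favour longer, cleaner reads that resolve the bacterium's own repeats, in which case length and quality filtering might untangle it equally well.

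The method works with R9.4.1 pores, Guppy's all-context modification model, the hg38 human reference and the Flye assembler. Its advantage isn't established for other bacteria or hosts, tissue samples, newer pores, other software or a complete host reference. If your system differs, assemble all non-host reads and the selected reads separately, with your usual quality filter and identical settings. Fewer host-repeat contigs and a simpler graph after selection, without lost bacterial sequence, show that selection helps.

Selection cannot separate two Dam-positive species, and short or site-poor reads are less likely to pass. Amplified DNA and Dam-negative bacteria lack the mark, so stay with host subtraction there and screen putative plasmids for host repeats. Simply mapping reads to a known bacterial reference needs no selection.

To assemble Shigella sequenced natively among cultured human cells, select Dam-methylated reads by default after subtracting the host. For other Dam-positive bacteria, make this the first thing to try.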